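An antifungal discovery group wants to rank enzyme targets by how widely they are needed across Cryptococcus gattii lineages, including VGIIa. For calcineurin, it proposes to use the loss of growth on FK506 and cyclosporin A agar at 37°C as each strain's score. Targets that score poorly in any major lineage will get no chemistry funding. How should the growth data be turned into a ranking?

A hasty ranking could reject calcineurin on account of a strain that needs it. The reason follows from what each comparison measures.

Treated against untreated parent measures the cost of the drug. Mutant against parent measures the cost of lacking the enzyme. The first can substitute for the second only if they agree. In one tolerant VGIIa strain, at least, they do not: on agar at 37°C, deletion costs more growth than FK506 and, less plainly, cyclosporin A. A second weak drug therefore cannot settle the matter, and the score must come from deletion.

A single mutant might carry an unrelated defect, so make two independently per strain, including a sensitive control. A defect might be unrelated to heat, so test at 24°C and 37°C.

Finally, need varies with setting. That strain's mutants beat those of sensitive strains on agar but are similarly impaired in shaken liquid. Each strain therefore needs a 48-hour spot assay and a 96-hour liquid growth curve.

Enter both mutant-to-parent comparisons in the ranking, and keep calcineurin eligible for funding meanwhile.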